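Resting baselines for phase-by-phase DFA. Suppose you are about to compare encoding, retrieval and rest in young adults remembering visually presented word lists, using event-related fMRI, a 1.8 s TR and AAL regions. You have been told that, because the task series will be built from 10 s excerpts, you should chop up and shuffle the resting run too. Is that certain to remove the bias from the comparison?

No. Shuffled rest is the baseline to use, but it differs from task excerpts in order and gaps, so some bias may survive. Joining the excerpts generally lifts the exponent above the intact task value, and shuffling lowers rest slightly. Expect to lose most of the task-rest gap.

1. Join about sixty excerpts per phase in order, each starting at phase onset, so that both phases are treated identically.
2. Shuffle and join an equal length of nonoverlapping 10 s rest pieces, because intact rest would confound condition with processing.
3. Run quadratic DFA with windows from both ends, so that all points contribute.
4. Average fluctuation functions across sessions by region and condition, and fit log-log slopes over the same small scales, because spliced series scale over a shorter range.
5. Model conditions with regions as random effects and plot regional profiles, because visual and motor regions stay well below rest during verbal encoding.
6. Report the global and regional contrasts among these three cut series as differences between conditions.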